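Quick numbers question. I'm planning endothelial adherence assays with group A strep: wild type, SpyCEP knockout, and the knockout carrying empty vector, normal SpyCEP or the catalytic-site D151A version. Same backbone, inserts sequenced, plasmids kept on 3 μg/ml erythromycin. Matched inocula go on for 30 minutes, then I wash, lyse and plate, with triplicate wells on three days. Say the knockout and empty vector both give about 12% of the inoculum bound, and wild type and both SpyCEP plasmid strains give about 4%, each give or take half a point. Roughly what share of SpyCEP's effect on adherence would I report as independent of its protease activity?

Complementation measures how much of the knockout's phenotype each version of the protein can reverse. Empty vector sets the level for no rescue, normal SpyCEP sets full rescue, and D151A, which lacks the aspartate of the catalytic triad, shows what the protein can do with its protease disabled. Those three strains share a backbone and erythromycin selection, so they make the cleanest comparison.

With a point mutant, I'd ask whether the substitution also stops the protein from being made or folding properly, since sequencing can't tell you that. But missing protein would leave the strain looking like empty vector, near 12%. Yours would be at 4%, so enough protein must be there to do the whole job. Poor expression would only have confused things if D151A had failed to rescue, or rescued partly.

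Normal SpyCEP lowers binding from 12% to 4%, or 8 percentage points, matching the gap between knockout and wild type. D151A also lowers it by 8 points, so the protease-independent share is 8/8, or about 100%. Half a point on each value gives roughly 0.7 points of uncertainty in the difference between the two SpyCEP plasmid strains, a little under a tenth of the effect.

I'd report that SpyCEP reduces endothelial adherence about threefold, and that essentially all of this effect, roughly 100% give or take 10 points, is independent of its protease activity.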